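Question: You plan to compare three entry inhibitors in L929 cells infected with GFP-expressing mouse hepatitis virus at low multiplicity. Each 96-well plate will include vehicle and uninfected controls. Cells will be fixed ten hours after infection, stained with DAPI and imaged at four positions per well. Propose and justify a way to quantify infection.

Model answer: The obvious readout is a reporter made by cells that the virus will eventually destroy. Whenever injury extinguishes a marker, counting positives misses the worst affected cells. In this system, that happens around and after the GFP peak at 20 to 24 hours. Dying syncytia go dark, and those still attached have to be recognised as clusters of nuclei.

The error therefore needs infection to have reached its lethal stage. These plates are fixed at ten hours, while fluorescence is still building and well before that die-off, so ordinary GFP scoring is appropriate.

Segment the nuclei, set a GFP threshold from uninfected wells, and calculate the fraction of nuclei within green regions. Report it with cell number. Percent inhibition is 100 × (vehicle − treated) / (vehicle − uninfected), using control means from the same plate.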